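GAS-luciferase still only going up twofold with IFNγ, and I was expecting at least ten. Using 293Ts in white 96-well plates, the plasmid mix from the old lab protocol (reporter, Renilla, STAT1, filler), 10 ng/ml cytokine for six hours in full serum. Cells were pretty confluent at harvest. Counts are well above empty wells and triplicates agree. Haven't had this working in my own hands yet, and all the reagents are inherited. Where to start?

Start by leaving out the STAT1 plasmid and replacing it with filler. 293Ts have their own STAT1, and extra can raise unstimulated reporter activity enough to flatten the fold change. My next suspect is the inherited IFNγ, which loses activity with freeze-thawing and must be human, since mouse IFNγ won't work on these cells.

One plate will test both. Compare mixes with and without STAT1, using old and fresh IFNγ at 0, 1, 10 and 100 ng/ml. Seed about 15,000 cells per well to avoid overgrowth, and transfect the next day with 50 ng reporter, 2 to 5 ng TK-Renilla and filler to 100 ng. Stimulate 24 hours later and read at six hours, with a second set left overnight. Full serum is fine.

Look at raw firefly and Renilla separately. If dropping STAT1 lowers untreated firefly and restores induction, the mix was the problem. If only fresh cytokine works, discard the old stock. If Renilla rises with treatment, normalization is hiding part of your response.

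If everything stays at twofold, blot for pY701 STAT1 after 30 minutes of IFNγ. Strong induction points to the reporter, so sequence it to confirm that it carries intact GAS repeats, or borrow a working one. Weak induction with fresh cytokine means it's time to thaw new, mycoplasma-tested cells.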